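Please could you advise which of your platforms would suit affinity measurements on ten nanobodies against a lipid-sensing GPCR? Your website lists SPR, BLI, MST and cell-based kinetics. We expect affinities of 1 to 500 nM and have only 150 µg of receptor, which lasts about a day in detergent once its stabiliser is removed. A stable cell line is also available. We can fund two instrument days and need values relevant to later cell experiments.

We would recommend cell-based kinetics on your stable line, with SPR on the second day. Cells best match your later experiments and use no purified receptor. This assumes extracellular epitopes, so please first check all ten by flow cytometry at about 1 µM against parental cells. If the stabiliser is a ligand, stain with and without it at saturation throughout, since some nanobodies need the purification ligand to bind cells even if it was removed before selection.

1. On day one, we would measure the cell binders at three or more concentrations around each estimated KD, in your assay medium, with parental controls. Working cold limits internalisation, though the leads should be checked at your assay temperature. Slow dissociation may limit throughput, so rank them beforehand.
2. On day two, we would run single-cycle SPR at about 10°C, capturing tagged receptor and injecting five concentrations per nanobody within 0.5 nM to 2 µM. This typically needs only tens of micrograms. Remove the stabiliser just before use and repeat a reference nanobody to track decay.

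For any that need the stabiliser, we would keep it present on both days, and those affinities would apply only with it bound. If the nanobodies bind intracellularly (only permeabilised cells stain), use both days for SPR with fresh aliquots. BLI is quicker for ranking but less sensitive to small analytes, while MST uses little protein but gives no rates and can be troubled by detergent.

Please send us the receptor's tag, buffer and stabiliser, plus any nanobody tags, as cell measurements usually need labelling. Use serum-free medium with fatty-acid-free BSA, since serum lipids may occupy the receptor.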